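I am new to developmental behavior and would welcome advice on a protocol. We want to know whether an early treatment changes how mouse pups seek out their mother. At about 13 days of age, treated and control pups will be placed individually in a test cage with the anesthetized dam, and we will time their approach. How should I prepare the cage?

The standard choice is all-clean bedding to control odors, but it can leave most pups frozen at the start. Their mother's scent alone is not enough, and if both groups time out, a real difference disappears. Instead, cover the floor evenly with 100 cc of clean corncob mixed with 30 cc of soiled bedding from that litter's cage. Clean the cage and renew this mixture between pups. Treat the amounts as a starting recipe, and confirm that most untreated pups reach the dam before comparing groups.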